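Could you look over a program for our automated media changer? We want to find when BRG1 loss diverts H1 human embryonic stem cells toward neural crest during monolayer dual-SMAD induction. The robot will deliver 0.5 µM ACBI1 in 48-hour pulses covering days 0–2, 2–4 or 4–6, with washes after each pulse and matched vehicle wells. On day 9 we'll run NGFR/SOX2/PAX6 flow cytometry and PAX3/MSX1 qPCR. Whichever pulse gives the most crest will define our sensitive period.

Extend the program back to day −1. All three pulses begin too late to produce crest, so you could wrongly conclude that no sensitive period exists. ACBI1 acts fast, but this phenotype needs depletion spanning the start of induction. Sliding a fixed pulse also moves both its ends at once, so program two separate series.

1. Make your reference 0.5 µM ACBI1 in TeSR-E8 for the 24 hours before induction, followed by daily dosing until day 9.
2. To find the opening of the window, start on day −1, 0, 1, 2 or 3, and dose every arm to the end.
3. To find its close, start every arm on day −1 and wash out on day 0, 1 or 2. Allow up to a day for BRG1 to recover.

Expect day 2 washout to give the full crest population. Day 1 washout loses over half of it while fully inducing PAX3 and MSX1, and day 0 washout gives no crest and only partial dorsal induction. Gate crest as NGFR-positive and SOX2/PAX6 double-negative, and report its window separately from that of the dorsal markers.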